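Dear colleague,

Deleting a domain should tell you whether a protein needs it to bind DNA. But a tag harmless to the whole protein can impair the shortened one, probably by covering a backup binding surface, so the domain wrongly looks essential.

Likewise, light-activated probes should capture the RNAs that a small molecule binds. A built-in retrieval tag can bury the real target among bystanders, probably because it or its linker clings to RNA. Each time, the tag's doing gets credited to its carrier. Now consider your project.

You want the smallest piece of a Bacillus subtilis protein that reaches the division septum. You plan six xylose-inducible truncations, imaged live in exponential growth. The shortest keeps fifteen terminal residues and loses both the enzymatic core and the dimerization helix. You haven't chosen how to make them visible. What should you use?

Whatever you attach will dwarf that piece, and its contacts may matter most once native ones are gone. As with the RNA probe, I fear added stickiness: tags that pair could replace your helix and make it seem dispensable.

In E. coli, supposedly monomeric mCherry apparently can do this, even with clean tag-only and point-mutant controls. In Bacillus it is a suspicion to test. Use monomeric superfolder GFP, with lysine at 206, on the truncations and the full-length protein. Then give your shortest piece each of two dimerizing variants, alanine 206 and N149Y, at matched protein levels. If it localizes only with these, and the free tags are diffuse, call it sufficient when dimerized.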